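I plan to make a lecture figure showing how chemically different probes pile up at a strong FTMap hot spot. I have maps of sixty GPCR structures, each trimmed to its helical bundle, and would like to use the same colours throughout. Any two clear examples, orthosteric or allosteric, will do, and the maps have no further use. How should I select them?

The obvious filter is 16 probe clusters, and filtering by strength always risks hiding real but weaker cases. That matters when searching GPCRs for allosteric pockets, since the number comes from soluble proteins and potent modulators bind interior sites scoring 7 to 13. Such a search calls for top-three rank, pooled adjacent hot spots and FTSite.

For those omissions to mislead, though, you would have to need a complete list or draw conclusions about the rejects. You need only two strong examples. The filter may well drop real pockets from your sixty maps, but that cannot make the survivors worse illustrations.

Take the hot spots with at least 16 clusters, choose the two easiest to see, and label each with its count.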